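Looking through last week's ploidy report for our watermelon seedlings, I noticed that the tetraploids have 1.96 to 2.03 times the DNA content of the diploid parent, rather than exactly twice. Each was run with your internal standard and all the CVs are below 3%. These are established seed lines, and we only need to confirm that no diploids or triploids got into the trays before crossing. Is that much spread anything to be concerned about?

No, that spread is normal measurement variation. Ratios of 1.96 to 2.03 are within 2% of the expected value, and small differences in staining and sample preparation easily account for that, even with an internal standard and CVs below 3%.

A diploid would read close to 1.0 and a triploid close to 1.5, so every seedling in that range is clearly tetraploid and none needs rerunning. You can go ahead and cross them.

If you tested only a sample from each tray, keep an eye on the rest as they grow. Tetraploids usually have broader, thicker leaves and larger flowers, so any plant that looks noticeably finer than its neighbours is worth testing before you use it.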